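Dear Mira,

Does a pale stain mean that little is there? Botanists use phloroglucinol to reveal lignin, the stiffener in cell walls, but it mainly detects one building block. Anthers can barely stain while keeping lignin's natural fluorescence, probably because the composition has changed. A selective test can make alteration look like disappearance. Now to your proposal.

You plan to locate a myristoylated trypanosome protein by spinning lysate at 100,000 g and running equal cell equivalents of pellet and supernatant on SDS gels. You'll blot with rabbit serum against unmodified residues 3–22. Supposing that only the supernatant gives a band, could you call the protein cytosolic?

Your serum, like that stain, samples one small feature, and could overlook a chemically different form. Here that would be the myristoylated protein, the form likeliest to sit on membranes. You might see only an unmodified, soluble minority and assign the whole protein to the wrong compartment.

Such a serum can almost miss myristoylated protein after SDS, even with Gly2 outside its peptide. The evidence is one antiserum, so test yours. Make the protein with and without N-myristoyltransferase, confirm the 210 Da gain, and blot dilutions of both against a total-protein stain. Before calling the pellet empty, probe both fractions with an antibody to a distant epitope.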